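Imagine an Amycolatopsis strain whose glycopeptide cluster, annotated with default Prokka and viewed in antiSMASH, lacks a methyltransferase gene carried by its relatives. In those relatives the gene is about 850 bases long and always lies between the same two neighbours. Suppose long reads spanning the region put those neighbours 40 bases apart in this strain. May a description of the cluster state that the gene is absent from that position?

A gene can drop out of a cluster diagram at the level of the DNA or of the annotation, and the two routes predict different spacing.

Let the gene have length L, and let the spacers on either side total s. Its neighbours then lie L + s bases apart. Annotation changes labels and removes no bases, so an overlooked gene leaves that distance unchanged. This is what happens when default Prokka discards a coding sequence for overlapping a predicted RNA on either strand. Here it would leave roughly 850 bases or more, typically marked only by a tRNA, and the remedy would be to let antiSMASH call genes from the unannotated DNA of each strain.

If the DNA itself is lacking, the distance can fall far below L. The distance here is 40 bases, enough for 13 codons of the roughly 280 needed, and the spanning reads exclude a faulty join in the assembly. No gene caller could recover the enzyme from that interval. Report the methyltransferase gene as absent from that position.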